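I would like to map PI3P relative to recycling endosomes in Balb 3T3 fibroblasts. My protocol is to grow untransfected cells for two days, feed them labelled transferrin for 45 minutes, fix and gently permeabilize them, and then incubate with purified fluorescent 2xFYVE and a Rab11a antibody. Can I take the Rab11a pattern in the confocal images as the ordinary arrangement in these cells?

Fix thoroughly before adding the probe, just as you propose, and you can read the pattern as usual. 2xFYVE eliminates the central Rab11a compartment when living fibroblasts express it for a couple of days. Your cells will meet it only after trafficking has stopped, so it cannot have influenced where they put Rab11a or transferrin. There is no expression level to titrate and no need for a transfected control series. Include your routine controls for staining specificity and bleed-through, then go ahead and map PI3P against the Rab11a pattern you see.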